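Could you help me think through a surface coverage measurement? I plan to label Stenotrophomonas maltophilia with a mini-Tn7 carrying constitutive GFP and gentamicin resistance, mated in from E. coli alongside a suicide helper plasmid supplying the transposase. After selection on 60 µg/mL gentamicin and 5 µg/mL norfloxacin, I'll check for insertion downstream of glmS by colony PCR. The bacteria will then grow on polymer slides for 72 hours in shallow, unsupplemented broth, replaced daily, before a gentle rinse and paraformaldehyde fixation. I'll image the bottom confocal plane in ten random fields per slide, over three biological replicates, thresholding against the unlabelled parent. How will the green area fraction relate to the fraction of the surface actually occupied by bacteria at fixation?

The detail that matters for three days without antibiotic is where the GFP gene sits. If it were on a replicating plasmid, dividing cells could lose it, and dark patches would make you underestimate coverage. Mini-Tn7, however, is integrated downstream of glmS and is copied with the chromosome, so every daughter inherits it. The transposase is on a suicide helper that cannot replicate in Stenotrophomonas, leaving nothing to move the insert once that plasmid is gone.

To affect your measurement, dark cells would have to arise by mutation or deletion and then take over an appreciable part of the surface. Such events are rare, and your experiment spans roughly a few tens of generations at most. Shedding the small cost of a single-copy label gives far too little advantage for rare mutants to become common in that time. Starting from a purified, PCR-confirmed colony, you can expect essentially the whole population to stay labelled, and there is no reason to add gentamicin to the broth.

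The rest of the design suits the measurement. Shallow broth replaced daily favours the oxygen supply that GFP needs to mature, and its fluorescence survives ordinary paraformaldehyde fixation well. The unlabelled parent sets the background from the cells and polymer, while imaging the bottom plane picks out the layer at the surface.

The green area fraction should therefore closely match the fraction occupied by attached bacteria at fixation, within the usual optical and thresholding error at cell edges. A field that is 40% green represents about 40% coverage by cells that stayed on through the rinse. Keep the acquisition settings and threshold constant, average the ten fields for each slide, and report the mean and spread across your three biological replicates.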